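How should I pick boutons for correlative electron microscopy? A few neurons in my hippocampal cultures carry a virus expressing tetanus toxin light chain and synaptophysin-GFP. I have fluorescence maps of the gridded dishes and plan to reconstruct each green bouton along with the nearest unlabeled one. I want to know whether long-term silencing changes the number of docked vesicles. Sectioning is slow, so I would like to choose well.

**Best answer:** Take your controls from different dishes. The toxin is an enzyme, so amounts too small to give visible GFP can still cleave VAMP2. Many unlabeled boutons may therefore be silent, whatever your cutoff, which shrinks any docking difference.

Infect sister cultures on the same day, equally sparsely, with either your virus or one expressing only synaptophysin-GFP. Reconstruct green boutons on GFP-free dendrites in both, treating dishes as replicates. Before sectioning, stain spare dishes for uncleaved VAMP2 to check both green and unlabeled terminals. Compare overall activity too, since separate dishes can differ.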